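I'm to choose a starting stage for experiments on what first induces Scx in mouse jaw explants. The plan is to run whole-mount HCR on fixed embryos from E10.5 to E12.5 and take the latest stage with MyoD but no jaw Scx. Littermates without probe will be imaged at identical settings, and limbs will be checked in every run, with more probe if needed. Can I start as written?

Autofluorescence is the usual complaint, but the no-probe littermates will show me that. What bothers me is that I'd be certifying the inside of a compact structure as empty by soaking it from outside.

Whatever a reagent fails to reach goes uncounted, while the accessible part can look excellent. Proteins clumped on beads give nicely cleaved peptides after a cool overnight digest, yet many go unidentified, possibly because the enzyme never enters the clumps.

My limbs could be just as falsely reassuring. Whole mounts can show Scx there at E11.5 while missing it in the jaw, perhaps because probes penetrate poorly. I'd pick E11.5, believe that MyoD comes first, and claim to induce a gene that was already on.

So the plan needs changing: the onset call must come from fresh-frozen sections, and raising the probe is no substitute. I'll freeze unfixed heads in OCT, section the whole jaw at 12–20 µm, and fix on the slide in cold 4% paraformaldehyde for about 15 minutes. Then I'll probe for both genes, stepping back from E11.5 until adjacent sections from several embryos show no Scx above background. If E10.5 is positive, I'll collect younger embryos before choosing.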